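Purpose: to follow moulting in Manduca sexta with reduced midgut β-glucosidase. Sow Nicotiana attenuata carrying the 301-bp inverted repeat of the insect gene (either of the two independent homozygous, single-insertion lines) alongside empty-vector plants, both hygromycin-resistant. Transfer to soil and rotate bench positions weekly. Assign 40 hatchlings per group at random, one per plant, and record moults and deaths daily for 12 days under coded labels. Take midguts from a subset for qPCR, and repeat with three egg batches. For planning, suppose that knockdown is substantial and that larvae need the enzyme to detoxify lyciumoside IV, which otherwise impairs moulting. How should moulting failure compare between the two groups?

Let's trace the chain. Both groups eat lyciumoside IV, but larvae on the inverted-repeat plants make less of the enzyme that detoxifies it. They should therefore carry more intact compound into each moult, and twelve days covers several moults.

Could we instead be changing the diet? An insertion might disrupt a plant gene, or the hairpin might silence a plant glucosidase. To explain the result, that would have to alter leaf chemistry enough to impair moulting in a well-adapted specialist. An insect fragment is unlikely to share the roughly 21-base matches needed to silence a plant gene, and a single insertion rarely lands in a relevant pathway. Our empty-vector plants match the transformation and resistance marker, while rotation evens out bench effects. So this is a small risk, and seeing the same effect with both independent lines would all but remove the insertion explanation.

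We should expect more moulting failure on the inverted-repeat plants, with larvae stalling or incompletely shedding their cuticle and some dying as a result, while failure stays low on empty-vector plants. Knockdown is partial, so many larvae may still moult normally. We can't fix the percentage in advance, but the direction should hold for either line and across egg batches.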